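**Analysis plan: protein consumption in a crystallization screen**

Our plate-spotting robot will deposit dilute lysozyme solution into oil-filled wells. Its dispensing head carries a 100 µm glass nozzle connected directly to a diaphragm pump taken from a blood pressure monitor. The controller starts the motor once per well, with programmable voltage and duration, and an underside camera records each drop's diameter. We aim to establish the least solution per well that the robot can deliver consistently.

The minimum will be determined at full rated drive with an unrestricted nozzle. Starting at 10 ms, we will shorten pulses in 1–2 ms decrements, calculate replicate volumes as πd³/6, and adopt the last duration before misses or sharply increased scatter. Reduced drive is expected to roughly double the minimum, probably because a slowly starting pump needs longer pulses to clear the capillary threshold dependably. Our provisional estimate of about 25 nL is unverified for this head, so fresh wells will be measured to confirm the selected setting.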